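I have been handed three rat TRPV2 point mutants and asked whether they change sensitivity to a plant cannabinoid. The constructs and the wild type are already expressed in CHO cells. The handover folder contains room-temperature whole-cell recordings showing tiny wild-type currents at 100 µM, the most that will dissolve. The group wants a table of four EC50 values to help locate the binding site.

My comparison only means something at steady state, since otherwise a slower mutant could pass for a less sensitive one. Sensitizing with heat should give me enough current, but back at room temperature I could wait minutes without seeing a plateau. I therefore need to record warm as well.

I will give each cell one drug-free ramp to about 60 °C, at 5 °C/s and −70 mV in calcium-free solutions, then keep the perfusate at 42 °C throughout dosing. Each cell needs a fresh coverslip because its neighbors get heated too. Once the baseline settles, I will step through 10, 30, 60 and 100 µM, advancing only when the current is flat.

I will fit baseline-subtracted currents against concentration c using I = Imax/[1 + (EC50/c)^h], where h is the Hill slope. Curves without an upper plateau go down as unresolved, and the rest as apparent values for primed channels at 42 °C.

Mutations could shift the heat threshold or the standing warm current, so I must check both for every construct. Heated vehicle and untransfected controls will show me drift and leak.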